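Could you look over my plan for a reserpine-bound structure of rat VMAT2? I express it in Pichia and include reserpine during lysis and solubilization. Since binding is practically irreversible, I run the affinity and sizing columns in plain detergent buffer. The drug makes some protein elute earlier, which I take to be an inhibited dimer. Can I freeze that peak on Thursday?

First incubate the purified peak with 100 µM reserpine, in molar excess, for two hours on ice. Despite its reputation, reserpine added during extraction can be absent after drug-free columns. It can still bind purified VMAT2, because the proton gradient speeds binding without being required.

Your earlier peak proves neither binding nor dimerization. It may contain a captured yeast complex, so search its mass spectrometry data against the Pichia proteome.

Results differ between labs, so freeze grids with and without the late dose and compare pocket density and conformation.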